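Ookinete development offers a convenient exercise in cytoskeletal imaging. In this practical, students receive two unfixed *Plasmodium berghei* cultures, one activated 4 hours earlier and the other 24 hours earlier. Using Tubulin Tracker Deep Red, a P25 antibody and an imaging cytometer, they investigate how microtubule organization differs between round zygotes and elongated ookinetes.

Each image records only the microtubules that the dye has reached. Young zygotes let it in and display a focus, whereas intact ookinetes remain almost blank despite possessing about 60 microtubules. Direct staining thus makes assembly resemble loss.

Before staining the older culture, incubate it for 2 minutes with 250 µg/mL lysophosphatidylcholine and wash. Peripheral arrays should appear in a subset of cells. Count that subset, and draw no structural conclusions from the remainder. The effect has not held in every laboratory, so check it by also staining untreated ookinetes.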